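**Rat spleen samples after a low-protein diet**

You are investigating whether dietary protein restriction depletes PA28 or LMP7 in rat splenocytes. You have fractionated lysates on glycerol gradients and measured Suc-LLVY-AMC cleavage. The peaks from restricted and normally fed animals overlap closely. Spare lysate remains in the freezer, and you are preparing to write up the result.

The usual reading is that unchanged activity means both proteins are intact, but cleavage can miss either loss. Mouse macrophages can keep nearly normal peaks without PA28. Standard β5 substitutes for LMP7, and reports conflict, for unknown reasons, on whether cleavage drops, persists or increases.

**Fix:** Blot every lysate for PA28β and LMP7. Reduced PA28β alongside a preserved peak indicates PA28 depletion, though this marker can overlook isolated PA28α loss or failed docking. Score LMP7 from its blot alone.

**Check:** Evidence is sparse and varies by lab, so test whether it holds in rat cells. Process wild-type, PA28-deficient and LMP7-deficient controls identically, with equal protein loads. Divide each summed peak by the wild-type value, and base thresholds on control separation and replicate scatter. Partial dietary depletion may not mimic a knockout.

**Follow up:** If an animal shows clearly reduced PA28 and activity, suspect an additional defect. Blot core α subunits, and assess assembly with native gels probed for α4, Rpt6 and PA28β.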